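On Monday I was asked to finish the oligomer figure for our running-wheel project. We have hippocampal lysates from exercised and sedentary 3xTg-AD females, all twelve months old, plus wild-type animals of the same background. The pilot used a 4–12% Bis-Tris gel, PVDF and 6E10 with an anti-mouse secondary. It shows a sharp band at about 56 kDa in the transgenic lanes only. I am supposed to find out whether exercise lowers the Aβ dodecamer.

Before measuring anything, I need to establish which transgene this band depends on. These mice make P301L human tau as well as human APP, and the wild-types make neither. Brain with mutant human tau alone can give a 6E10 band near 55 kDa, which I could never separate from 56 by size. My whole signal might be something other than Aβ, and an effect of exercise on tau could look like an effect on oligomers.

The essential addition is a tau transgenic with no human APP. I will request rTg4510 or JNPL3 hippocampus, since both carry P301L, and match age, extraction and, as far as possible, isoform and expression. The evidence for the band is only an incidental observation in PS19, which has P301S tau and a different isoform, so I must see what happens in my own extracts.

1. I will load the tau-only lysate beside our samples, an APP transgenic without human tau, the wild-type and synthetic Aβ.
2. I will probe a duplicate, tau-only lane included, with secondary alone, because IgG heavy chain sits near 50 kDa.
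3. I will probe a third membrane for total human tau to compare position and amount. An empty control lane reassures me only if it contains at least as much tau as ours.

If the tau-only band needs 6E10, is absent from wild-type and lines up with tau, I will suspect cross-reactivity and withhold our matching band from the Aβ totals. Subtraction would be wrong because the lines express different amounts of tau. Perfusion, IgG depletion and conjugated 6E10 would all leave a tau signal in place, and a blank APP C-terminal blot would not exclude one.

To identify the band, I will compare tau immunodepletion with mock depletion and try recovering it with Aβ40 and Aβ42 end-specific antibodies. Even bands confined to the APP lines must be distinguished from APP fragments, especially C99 near 12 kDa.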